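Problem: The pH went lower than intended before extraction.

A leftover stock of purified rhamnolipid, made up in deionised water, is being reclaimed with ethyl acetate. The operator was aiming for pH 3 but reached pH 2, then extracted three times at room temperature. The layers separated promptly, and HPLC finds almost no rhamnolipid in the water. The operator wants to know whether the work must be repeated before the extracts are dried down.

There is no need to repeat it. Overshooting matters in culture supernatant, where too much acid, like too little, promotes a layer between the liquids that probably consists of proteins and peptides. Product can then vanish from the water without entering the solvent. That is why minimal-medium supernatants are held near pH 3 and their recovery is measured in the organic phase.

This stock contains only purified rhamnolipid and water, so it has no protein or peptide to build such a layer. The prompt separation agrees with that. At pH 2 the rhamnolipid is protonated and favours ethyl acetate, and its disappearance from the water can be read in the ordinary way, as transfer to the solvent.

Pool the upper layers, dry them over anhydrous sodium sulfate, and filter, rinsing the solid with a little fresh ethyl acetate. Evaporate in a tared flask and dry to constant weight. Record the net weight as the amount reclaimed. Neither back-titration nor a pH screen is called for.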